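Measuring one property cannot distinguish things that happen to agree in it. A stronger signal may therefore mean that something else has joined in.

When plasmid-loaded lipid nanoparticles are analysed by an electrophoresis method built for mRNA, the stained particles move at about the speed of unpackaged plasmid. An analyst who treats the combined peak as unpackaged DNA reports too much of it.

When certain cells suffer DNA damage, a small band grows on blots for focal adhesion kinase, suggesting increased cleavage. It is really FRNK, a separately made protein matching the kinase's tail. Both errors assign a newcomer's signal to the anticipated source.

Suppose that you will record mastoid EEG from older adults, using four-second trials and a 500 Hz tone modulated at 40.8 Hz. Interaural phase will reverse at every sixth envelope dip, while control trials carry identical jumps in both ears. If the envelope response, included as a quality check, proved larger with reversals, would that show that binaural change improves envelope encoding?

The claim treats growth at one position as growth of one thing, although any coinciding source would be absorbed into the reading. The parts match as follows.

| Measurement | Anticipated source | Other source |
|---|---|---|
| Migration time | Free plasmid | Stained particles |
| Band position | Cleavage fragment | FRNK |
| 40.8 Hz bin | Envelope response | Sixth harmonic of the 6.8 Hz reversal response |

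The frequency overlap is certain. It probably explains why this peak rises modestly with periodic reversals, when isolated ones can suppress it. You could thus announce better encoding where none exists.

One difference affects the remedy: oscillations sum according to phase, so you cannot just subtract an estimated harmonic amplitude. Look for reversal-related peaks at 34.0 and 47.6 Hz. If they resemble the increase in size, measure encoding from control trials, and quality from nonharmonic noise and rejection rates. To keep the envelope response as a check across conditions, prefer 81.6 Hz modulation at the same reversal rate, where little harmonic energy remains.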